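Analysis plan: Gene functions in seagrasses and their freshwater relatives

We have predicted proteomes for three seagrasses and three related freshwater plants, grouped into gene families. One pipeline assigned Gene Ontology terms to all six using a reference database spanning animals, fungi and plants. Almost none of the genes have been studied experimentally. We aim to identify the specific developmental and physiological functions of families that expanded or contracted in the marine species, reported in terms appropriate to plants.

Transferred annotations inherit a hierarchy in which some broad processes were defined for animals and their descendant or regulatory terms were also applied to plants. Removing taxon-restricted branches wholesale would erase those plant functions from all six species and conceal any differences in them.

Our shared vocabulary will instead comprise terms with experimental evidence anywhere in green plants, terms confined to that clade, and their ancestors, with provenance recorded. A reviewer will assess each constraint violation, retaining authentic plant biology and rejecting apparently computational records with manual codes. Ancestors will then be recalculated. Remaining animal ancestors will be kept but hidden, an untested measure that we will check by inspection.

Predictions outside the vocabulary will be reassigned provisionally to the most specific permitted ancestor on each upward path, with originals archived.

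We will document why any experimental annotation was dropped and how any animal term survived. Because marine plants are little studied, we will also screen exclusions for valid functions to reinstate. Any gain in accuracy remains unestablished and will be assessed using withheld experimental annotations.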